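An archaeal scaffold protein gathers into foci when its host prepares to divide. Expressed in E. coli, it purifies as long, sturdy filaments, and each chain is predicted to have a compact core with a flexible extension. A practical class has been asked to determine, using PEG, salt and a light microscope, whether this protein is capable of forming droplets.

**1. Why might simply mixing the reagents mislead?**

Filaments can sequester the flexible extensions and clump under crowding, concealing subunits that could condense.

**2. What should the class do instead?**

They should find the minimum urea that separates the filaments, judged by light scattering, while preserving the core, judged by circular dichroism. Urea goes in before PEG and salt, and must remain at that level afterward.

**3. How can they tell disassembly from denaturation?**

They should test a mutant unable to polymerize. If it yields droplets without urea, freeing the subunits is sufficient.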